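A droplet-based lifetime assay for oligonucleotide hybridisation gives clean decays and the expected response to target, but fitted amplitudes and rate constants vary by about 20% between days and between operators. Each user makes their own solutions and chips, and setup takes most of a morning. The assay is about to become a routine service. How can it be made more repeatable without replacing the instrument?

Start with shared solutions and a single written protocol, because individually prepared reagents are the likeliest source of variation. Concentration errors affect both amplitudes and rates, and hybridisation is sensitive to salt.

- Make large batches of buffer, oil with surfactant, and oligonucleotides quantified by absorbance. Freeze the DNA as single use aliquots in low binding tubes.
- Have one person make chips in batches from one master, with fixed curing and surface treatment. Measure droplet speed in every run, since channel depth and flow errors distort the time axis.
- Hold the chip at a set temperature, ideally within 0.5 °C.
- Fix laser power, focus depth and count rate, and use one analysis script with lifetimes fixed from controls. Report amplitude fractions, which tolerate alignment changes better than raw amplitudes.
- Begin each day with an IRF, a dye standard and a reference hybridisation, charted against acceptance limits.

To find what matters most, have two operators run shared and personal solutions on one chip, then repeat on a second chip. Have both analyse the same file too, which takes minutes and exposes differences in fitting. If scatter remains and you use low salt with an oil like perfluorodecalin/perfluorooctanol, the interface may be distorting the decays. Compare your controls in droplets and a cuvette, and if they differ, try 150 mM NaCl in both.

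A fixed chip holder, precut tubing and ready aliquots should shorten setup considerably. Variation of 5 to 10% is a reasonable target. If daily shifts persist, report results relative to that day's reference reaction.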